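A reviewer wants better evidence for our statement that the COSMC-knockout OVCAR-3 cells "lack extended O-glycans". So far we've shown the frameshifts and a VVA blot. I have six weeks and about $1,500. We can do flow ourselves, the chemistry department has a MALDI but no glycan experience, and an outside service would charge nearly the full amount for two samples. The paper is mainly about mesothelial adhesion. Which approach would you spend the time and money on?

I'd do the flow and soften the claim to "predominantly express truncated O-glycans, with markedly reduced core 1". That is enough for an adhesion paper, and even mass spectrometry can't prove absence. Complete COSMC loss can leave traces of core 1, possibly through the weak backup chaperone COSMC2, and doesn't block core 3.

1. In weeks one and two, spend about $600 to $800 on fluorescent PNA, VVA and broad-specificity sialidase. Detach cells with EDTA and titrate the lectins over 1 to 10 µg/mL.
2. In weeks three and four, compare live parental and knockout cells with and without sialidase (30 to 60 minutes at 37°C), in three independent experiments. Digestion matters because PNA misses sialylated core 1. Expect much lower PNA and higher VVA in the knockout.
3. Include a viability dye, no-lectin controls and competition with 200 mM galactose for PNA and 50 mM GalNAc for VVA. Show histograms and median intensities, reporting any PNA signal above these controls as possible residual core 1.
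4. Put the remainder towards COSMC re-expression, ordering the plasmid now. Restoring both staining and adhesion would strengthen your main conclusion.

Choose the outside service instead if the reviewer explicitly wants structures or your mechanism depends on a particular glycan, and confirm the turnaround first. I wouldn't try to establish glycan MALDI in six weeks. Freeze washed pellets of both lines now, in case the editor insists.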